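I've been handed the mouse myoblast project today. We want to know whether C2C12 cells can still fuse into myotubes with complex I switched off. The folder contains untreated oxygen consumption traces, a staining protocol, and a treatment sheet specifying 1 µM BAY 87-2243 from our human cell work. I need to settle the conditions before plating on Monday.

I can't trust that dose here, since mouse cells might need around twentyfold more. That estimate is thinly supported, so I'll titrate to at least 20 µM myself. I'll measure maximal respiration with optimised FCCP, subtract the rotenone/antimycin background, and take the lowest dose leaving almost none relative to vehicle. Otherwise, normal fusion might only mean incomplete blockade.

A large dose won't itself worry me. What would worry me is slower growth of matched complex I knockouts, against their vehicle controls, over 72 hours with pyruvate and uridine. That would mean off-target activity.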